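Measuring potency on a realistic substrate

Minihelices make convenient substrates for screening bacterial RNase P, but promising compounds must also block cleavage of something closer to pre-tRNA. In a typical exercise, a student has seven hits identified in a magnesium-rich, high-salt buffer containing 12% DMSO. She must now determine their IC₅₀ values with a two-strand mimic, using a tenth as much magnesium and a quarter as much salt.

Expect the screening level of DMSO to inhibit this reaction. The same enzyme can tolerate roughly 30% under minihelix conditions but only about 2% with the mimic and fewer ions. Because limits are known for few systems, first titrate DMSO from zero to 12% in the exact new assay. Accept only levels that preserve the solvent-free initial rate, since vehicle controls alone conceal the loss. If dosing requires more, concentrate the stocks or dissolve fresh solid in PEG 200, aiming for 10% final after checking solubility and titrating PEG likewise.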